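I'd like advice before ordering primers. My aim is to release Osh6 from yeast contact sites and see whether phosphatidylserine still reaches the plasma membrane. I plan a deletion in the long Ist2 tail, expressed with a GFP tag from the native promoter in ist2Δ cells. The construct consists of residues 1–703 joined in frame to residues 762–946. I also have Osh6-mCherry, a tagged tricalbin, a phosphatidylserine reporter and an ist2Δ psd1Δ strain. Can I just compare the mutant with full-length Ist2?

Yes, that comparison suits this construct. Ist2 tail deletions become troublesome when they remove the plasma-membrane-binding end, residues 878–946. The long disordered linker is then attached at only one end, and the protein can mislocalize and appear to aggregate. Your deletion is internal, so it keeps that end, the transmembrane domain and most of the linker between them. You need no substitute anchor or graft onto another protein.

1. Make the deletion and sequence the whole insert, confirming that the reading frame continues through residue 946.
2. Transform ist2Δ cells with the mutant, full-length Ist2 and empty vector. Use the same backbone and growth conditions, and keep several transformants of each.
3. Image both GFP fusions with the tricalbin marker at identical settings. Overlapping peripheral patches indicate contact sites. Reports on redesigned tethers are mixed across labs, so use this routine step to check your own construct.
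4. Image Osh6-mCherry in each strain. You have removed its binding region, so expect cortical enrichment to fall. Some Osh6 is normally cytosolic, so compare the ratio of cortical to cytosolic signal, using empty vector as the baseline.
5. Follow the phosphatidylserine reporter in the three strains, keeping the fluorescent channels distinct and scoring the images blind.
6. Put the same plasmids into ist2Δ psd1Δ cells, maintaining them with ethanolamine. Wash the cells, then spot serial dilutions on medium with and without it.

If the mutant sits at contacts with normal brightness but fails to recruit Osh6, shifts the reporter and rescues growth poorly, you can take the usual reading that this region supports transport by recruiting Osh6. If transport and growth remain normal despite lost recruitment, the region is dispensable under your conditions.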